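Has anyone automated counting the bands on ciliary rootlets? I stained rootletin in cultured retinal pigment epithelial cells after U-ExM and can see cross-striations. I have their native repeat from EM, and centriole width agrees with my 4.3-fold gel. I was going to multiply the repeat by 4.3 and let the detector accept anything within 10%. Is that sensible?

**Best answer:** Centrioles cannot tell you how rootlets expanded. Within *Trypanosoma brucei*, axonemes and cell length roughly follow a 4.7-fold gel, yet corset spacing grows to around 300 nm, apparently sixfold. Whether your rootlets deviate, and which way, needs checking.

Compute Fourier spectra along about ten rootlets lying in the image plane, exploring 0.8–2 times your calculated repeat. Confirm that the leading band alone recreates the striations and that removing it largely erases them. Only then tighten the detector around the observed average, allowing for the scatter between rootlets.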